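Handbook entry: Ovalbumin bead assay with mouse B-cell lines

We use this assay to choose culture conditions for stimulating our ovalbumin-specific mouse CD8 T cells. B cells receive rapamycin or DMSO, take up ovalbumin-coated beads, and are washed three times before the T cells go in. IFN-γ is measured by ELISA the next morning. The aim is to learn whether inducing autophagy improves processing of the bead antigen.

Each reading arises from uptake, processing, B-cell stimulatory capacity and T-cell responsiveness together. Rapamycin can lower it despite inducing autophagy and being washed out, so beads alone cannot answer the question. The evidence is limited and comes from human lines, so pilot each mouse line.

1. Plan for a decrease. Normal viability, uptake and surface MHC-I do not exclude general suppression.
2. Include minimal peptide with vehicle and every dose, because it bypasses processing. Match bead and peptide responses below saturation, since excess peptide hides suppression.
3. Within each experiment, calculate R = drug IFN-γ / vehicle IFN-γ for each antigen.
4. Test D = ln(R for beads) − ln(R for peptide) against zero. This cancels suppression that scales both arms equally. Two lowered ratios with D near zero suggest a general effect.
5. Measure labelled-bead uptake and MHC-I, because either could shift D without altered processing.
6. Transfer supernatant from washed, treated cells to T cells stimulated by untreated, peptide-loaded cells, because washing may leave drug behind.
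7. Confirm with another perturbation, since rapamycin affects much besides autophagy.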